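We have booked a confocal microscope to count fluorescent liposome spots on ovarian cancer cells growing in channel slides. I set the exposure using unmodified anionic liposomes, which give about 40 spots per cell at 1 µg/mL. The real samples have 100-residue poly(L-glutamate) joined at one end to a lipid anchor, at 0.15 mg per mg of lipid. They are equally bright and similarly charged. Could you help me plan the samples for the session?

Spot counts depend on particles sticking to cells, and unmodified liposomes already do this in a way that a coating can obstruct. Your crowded, end-anchored chains probably form a water-rich barrier. Allow for about a tenth of the association, or roughly four spots per cell if counts scale proportionally. Longer exposure cannot recover particles that never bound.

Make enough for tenfold dosing and a trial slide. Before the session, load channels with unmodified liposomes at 1 µg/mL, grafted ones at 1, 3, 10 and 20 µg/mL, and medium alone. Measure integrated fluorescence per cell, since spots can merge. Subtract the blank, divide by dose, and take the grafted-to-unmodified ratio, r, where the response is linear. Use about 1/r times your original dose, provided cells stay healthy and channels wash clean.

If the response flattens early, consider adsorbing the polymer onto a poly(L-arginine) undercoat, which can give about ten times bare association. Both factors come from just one ovarian line. Test other coatings separately, because anchored hyaluronan can actually boost uptake in CD44-rich liver cancer cells.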